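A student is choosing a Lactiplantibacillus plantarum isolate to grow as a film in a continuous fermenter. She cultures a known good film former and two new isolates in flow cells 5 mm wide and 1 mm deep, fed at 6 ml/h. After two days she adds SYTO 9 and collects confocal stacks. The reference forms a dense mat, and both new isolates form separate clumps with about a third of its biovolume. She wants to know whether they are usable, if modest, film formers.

Flush all the channels equally at a faster flow, and test what remains for viability, before rating either isolate.

Question 1. Why are the present stacks insufficient?

Answer. Wall shear stress is approximately 6μQ/(wh²), with viscosity μ, flow Q, width w and depth h. For a watery medium, her setup gives about 2 mPa. Unattached clumps can sit undisturbed in such flow, and SYTO 9 lights them up even if they are dead. If two thirds of an isolate's signal were loose while the reference held fast, its apparent third would really be a ninth. Repeating the same protocol would preserve the bias.

Question 2. What exactly should she do?

Answer. She should first accelerate the flow in stages through spare reference channels. The right rate and duration leave no drifting cells and a steady biomass, with the mat untorn. She then applies those settings to every channel, using complete medium at growth temperature, and writes down the time and ml/h.

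She views the same fields before and after by transmitted light. If a fluorescent reporter is available, dividing later biomass by earlier biomass gives the fraction retained. Next she returns to 6 ml/h, stains with SYTO 9 and propidium iodide, and measures retained biomass and the membrane-damaged share. She also looks for filaments, a sign of inhibited division. Finally, she confirms that the reference mat survived and that both isolates grow planktonically in this medium. A defined mutant would also need a complementation control.

Question 3. What can she then conclude?

Answer. An isolate whose clumps stay and are viable is a modest film former. Clumps that wash out should be called loosely associated cells. The evidence behind flushing is qualitative, and it can strip real but delicate films, so she should also report the earlier images if weak attachment matters for her fermenter.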